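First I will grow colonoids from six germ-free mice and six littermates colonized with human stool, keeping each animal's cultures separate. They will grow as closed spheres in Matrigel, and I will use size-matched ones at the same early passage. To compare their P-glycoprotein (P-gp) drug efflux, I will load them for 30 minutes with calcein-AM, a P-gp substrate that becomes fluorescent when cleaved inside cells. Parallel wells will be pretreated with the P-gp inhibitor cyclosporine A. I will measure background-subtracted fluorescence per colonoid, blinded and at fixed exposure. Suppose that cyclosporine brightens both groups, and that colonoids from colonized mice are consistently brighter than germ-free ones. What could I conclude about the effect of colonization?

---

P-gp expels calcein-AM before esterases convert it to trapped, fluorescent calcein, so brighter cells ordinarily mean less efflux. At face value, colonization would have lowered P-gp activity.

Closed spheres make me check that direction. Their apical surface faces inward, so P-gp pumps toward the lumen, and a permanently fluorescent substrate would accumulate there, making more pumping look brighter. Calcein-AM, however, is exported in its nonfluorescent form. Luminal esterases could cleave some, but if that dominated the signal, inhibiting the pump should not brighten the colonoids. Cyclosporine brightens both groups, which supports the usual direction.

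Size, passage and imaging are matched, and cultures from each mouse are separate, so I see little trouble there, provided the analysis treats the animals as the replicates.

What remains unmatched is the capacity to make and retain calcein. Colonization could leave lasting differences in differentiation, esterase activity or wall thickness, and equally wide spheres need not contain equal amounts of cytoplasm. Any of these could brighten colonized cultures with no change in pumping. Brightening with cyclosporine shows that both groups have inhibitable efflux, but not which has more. Could the size of that brightening rank them? Only if esterase activity scaled treated and untreated wells equally. But the esterase and the pump compete for calcein-AM. A cell that cleaves it very quickly traps nearly all of it before export, so it is bright and barely responds to cyclosporine, however much P-gp it has. A cell with little P-gp looks the same on both counts. The ratio would cancel cleavage only if most dye escaped passively before being cut, and I have no grounds to assume that.

The lumen also remains a problem for comparing groups. Even if it does not dominate the signal, exported substrate stays inside the structure being imaged, so whole-sphere fluorescence is no clean measure of what the cells retain.

The result would show that colonoids from colonized mice accumulate more calcein, and I am sure it cannot say whether P-gp activity rose or fell. I would plate each animal's cultures on permeable inserts, confirm tight barriers, and compare tariquidar-sensitive directional transport of digoxin, which involves no esterase step.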